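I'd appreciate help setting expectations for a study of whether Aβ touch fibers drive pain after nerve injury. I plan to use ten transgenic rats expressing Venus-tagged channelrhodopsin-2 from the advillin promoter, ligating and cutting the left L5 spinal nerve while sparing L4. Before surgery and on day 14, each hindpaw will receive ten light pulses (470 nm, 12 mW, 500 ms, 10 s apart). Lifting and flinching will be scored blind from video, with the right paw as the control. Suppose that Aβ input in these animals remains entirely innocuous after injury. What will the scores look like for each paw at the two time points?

The scores depend on which fibers carry the channel. Advillin is expressed in most primary sensory neurons, including Aδ and C nociceptors, so its promoter should put channelrhodopsin in pain fibers as well as touch fibers. Injury might shift expression in spared L4 neurons, but that is a minor concern when nociceptors already express it before surgery.

Could the light still be too weak to recruit them? Your 12 mW over a spot 1 to 3 mm across gives roughly 2 to 15 mW/mm². Even if only a third reaches the epidermal endings, that is around or above the roughly 1 mW/mm² needed for substantial channel activation. Many nociceptor endings are also shallower than Aβ endings, so dimming the light will not select for touch. The channel opens within milliseconds, and C-fiber signals need roughly 150 to 300 ms to reach the cord, so a 500 ms pulse is ample. Ten seconds between pulses allows substantial recovery from desensitization.

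Injury then pulls in two directions. Cutting L5 removes part of the sole's innervation, while sensitization amplifies input from the surviving L4 nociceptors. If baseline responses are already frequent, a count out of ten has little room to rise, although flinches could become stronger or longer.

Even with entirely innocuous Aβ input, I would expect both paws to lift and flinch before surgery, perhaps on seven to ten of ten pulses as a rough guess that depends on expression and spot size. On day 14, the right paw should be about the same, and the left should remain high, possibly with more vigorous responses, or fewer if you illuminate denervated skin. A left-sided increase could therefore mimic Aβ-driven pain. Use a line with Aβ-restricted expression, such as a validated Thy1-ChR2 rat, and confirm that Venus is absent from nociceptors and that light evokes little pain behavior before surgery.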